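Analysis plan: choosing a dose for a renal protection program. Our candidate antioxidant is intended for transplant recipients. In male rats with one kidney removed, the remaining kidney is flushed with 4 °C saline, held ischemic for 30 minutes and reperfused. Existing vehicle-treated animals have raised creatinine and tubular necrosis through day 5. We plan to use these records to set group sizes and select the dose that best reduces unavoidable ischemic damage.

First, rebuild the vehicle baseline using histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C. Cold saline can injure a kidney more, and for longer, than leaving it warm and full of blood for 30 minutes. Our records may therefore include avoidable flush damage, and a dose selected against them might mainly treat that. Switching to 15 °C saline would be similarly harmful.

1. Because the evidence is narrow and other laboratories' findings vary, pilot saline and HTK alongside sham, clamp-only and vessel-repair-only groups. Match ischemia time in all ischemic groups.
2. Measure creatinine and urea at baseline and on days 1, 3 and 5, and score necrosis on those postoperative days. Clamp-only rats should be recovering by day 3.
3. Take the day 1 standard deviation, s, from the HTK group and choose a worthwhile drug effect, d. Allow about 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05. Multiple dose comparisons will need more.
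4. Select the dose against HTK vehicle controls. If little injury remains, reconsider the model before ranking doses.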